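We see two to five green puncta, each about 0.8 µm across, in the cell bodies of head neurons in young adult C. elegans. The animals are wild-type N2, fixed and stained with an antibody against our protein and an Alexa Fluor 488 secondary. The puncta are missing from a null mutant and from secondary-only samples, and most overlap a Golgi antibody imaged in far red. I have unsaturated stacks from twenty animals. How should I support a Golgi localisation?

Measure the overlap with the Golgi marker in the stacks you already have. Outline each cell body, subtract background and segment both channels in three dimensions, using consistent threshold rules. For each animal, divide the number of puncta that overlap the marker by the total number of puncta. Estimate chance overlap by placing the same puncta at random within the cytoplasm, and compare the two values with the animal as the replicate. Check channel alignment and bleed-through as usual.

Green foci of this size would need more scrutiny in worms expressing an mNeonGreen fusion. That protein can aggregate by itself in neuronal cell bodies, even at single copy, which calls for a tag-only strain and a rebuild with monomeric EYFP. Your animals are wild type, however, and the signal comes from a dye applied after fixation. They contain no fluorescent protein to aggregate, so those strains are unnecessary.

The null mutant and secondary-only samples already address antibody specificity. If overlap clearly exceeds chance, report that the protein localises to the Golgi, at the resolution of light microscopy.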